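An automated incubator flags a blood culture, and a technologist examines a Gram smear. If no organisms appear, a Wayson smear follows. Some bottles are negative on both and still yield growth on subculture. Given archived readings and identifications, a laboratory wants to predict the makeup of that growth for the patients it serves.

Weight each organism group's prevalence by its own chance of escaping both stains, then rescale the weights to total one. The reason lies in the order of the work.

Within a group, let G isolates be seen at the original Gram reading, W only after Wayson, and M on neither. The chance of passing the first stage unseen is (W+M)/(G+W+M). Only those isolates face the second stage, which they pass unseen with probability M/(W+M). Multiplying gives d = M/(G+W+M), without assuming that the stains fail independently.

If the group makes up fraction p of isolates, Bayes' rule gives its share of twice-missed growth as pd/Σ(pd), summing over all groups. Using prevalence alone amounts to cancelling d, which is valid only when all groups share the same value. A group ten times rarer but missed fifty times as often would contribute five times as many misses.

This is how yeasts, largely Candida albicans, can supply around half of such growth in adults while staphylococci supply little. Treat that size as provisional, especially for children or different bottle systems, and estimate d from at least a year of local records.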